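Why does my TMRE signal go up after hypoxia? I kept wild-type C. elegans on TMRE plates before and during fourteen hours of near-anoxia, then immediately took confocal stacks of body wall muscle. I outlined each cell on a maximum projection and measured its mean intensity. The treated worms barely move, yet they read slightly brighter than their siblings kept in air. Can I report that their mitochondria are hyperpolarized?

Images like yours arise from two sources. TMRE accumulates in polarized mitochondria, but it also stains the mitochondrial protein aggregates that severe hypoxia produces, even in wild-type worms. Cell means include these bright puncta and projections favor them, so depolarized muscle could look hyperpolarized.

Remeasure with the puncta excluded. Use unsaturated, in-focus slices, subtract the background of matched unstained worms, and mask mitochondria generously enough to keep dim ones. Detect compact spots brighter than the adjoining mitochondrion, tuning against blinded annotations and then fixing the settings for both groups. Dilate the spots by about one optical resolution width and remove them. Take each worm's median remaining intensity and divide by the same-day air control value. Report puncta per field and the excluded area fraction separately.

The size of the bias is unmeasured, so compare results with and without exclusion and across settings. Check the detector in an aggregate reporter strain, since polarized fragments can look similar, and confirm that FCCP collapses the retained signal before interpreting any increase.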